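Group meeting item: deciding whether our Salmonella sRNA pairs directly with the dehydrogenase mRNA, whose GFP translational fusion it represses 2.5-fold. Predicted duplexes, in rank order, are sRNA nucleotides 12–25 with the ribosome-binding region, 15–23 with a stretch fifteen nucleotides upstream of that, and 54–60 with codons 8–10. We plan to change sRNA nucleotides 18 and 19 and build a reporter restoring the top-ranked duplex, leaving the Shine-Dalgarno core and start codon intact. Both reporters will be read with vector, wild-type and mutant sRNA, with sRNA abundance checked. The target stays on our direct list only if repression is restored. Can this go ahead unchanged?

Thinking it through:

What should happen if the pairing is direct? Changing nucleotides 18 and 19 should weaken repression, and the compensatory reporter should bring it back. The abundance check covers an unstable mutant sRNA. Reading both reporters with vector covers a shift in basal translation, provided fluorescence stays measurable.

Could rescue fail even though the target is direct? I look at where the mutations fall. Nucleotides 18 and 19 sit inside 12–25, but also inside 15–23. So the mutant sRNA damages two predicted duplexes, and the new reporter repairs only one.

Is the second site plausible? I think so. It lies only fifteen nucleotides upstream, where pairing could still hinder ribosome entry or cover a translational enhancer. Prediction rank is a weak guide to which site works in cells. If the upstream site does the job, or both are needed, the planned reporter will give little or no rescue. If either site suffices, rescue should work, but the wild-type sRNA may still repress the altered reporter and blur the result.

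Does the third duplex matter as much? Probably not. Codons 8–10 lie beyond the usual window for blocking initiation, and the match is short. It also uses untouched nucleotides, so I would revisit it only if the mutant sRNA still represses.

Which reading do I favour? The top site remains my best single guess. But the overlap makes a false negative quite credible, and your rule would then discard a real target. With only 2.5-fold repression, partial rescue could also pass for none.

I would not run it unchanged. I would add two reporters, one compensated at the upstream site and one at both sites, and read them with the same three plasmids. Keep the target if any of them restores repression by the mutant sRNA.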